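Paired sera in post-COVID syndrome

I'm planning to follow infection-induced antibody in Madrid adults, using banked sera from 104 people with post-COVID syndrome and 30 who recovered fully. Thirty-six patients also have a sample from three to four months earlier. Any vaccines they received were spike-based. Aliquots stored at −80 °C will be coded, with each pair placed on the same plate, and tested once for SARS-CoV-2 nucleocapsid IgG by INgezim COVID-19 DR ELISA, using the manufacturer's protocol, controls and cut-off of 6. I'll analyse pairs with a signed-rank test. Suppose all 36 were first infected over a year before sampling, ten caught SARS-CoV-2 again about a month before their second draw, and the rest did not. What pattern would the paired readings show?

Let's follow the antibody from its source. Spike vaccines add no nucleocapsid antibody, so we start with what infection left. After a year, that is declining slowly, whereas reinfection recalls memory cells and puts us near a fresh peak one month later.

Could seasonal coronaviruses contribute? Their nucleocapsids share limited sequence with this one, and a steady background would appear in both draws. To mimic reinfection, we would need a large cross-reactive boost between samples, which is unlikely to affect more than an occasional pair.

Next, the serum goes into the freezer, where we lose very little at −80 °C, and each pair shares a plate, removing most run differences. In the well, this dual-recognition kit detects antibody bridging coated and labelled nucleocapsid. We therefore measure total antibody, although mostly IgG at these times. The format favours mature, avid antibody, so readings can hold steady while concentration slips. Finally, the reader has a ceiling. Someone starting near it could show little boost, so we would dilute any such pair, but low or moderate starters have room to rise.

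We should see clear rises in most or all of the ten reinfected people, with any starting below 6 generally crossing it. The other 26 should be roughly flat or slightly lower, with most positives staying positive. A signed-rank test across all 36 mixes those patterns and may be unimpressive despite real boosting, so we should show the two groups separately.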